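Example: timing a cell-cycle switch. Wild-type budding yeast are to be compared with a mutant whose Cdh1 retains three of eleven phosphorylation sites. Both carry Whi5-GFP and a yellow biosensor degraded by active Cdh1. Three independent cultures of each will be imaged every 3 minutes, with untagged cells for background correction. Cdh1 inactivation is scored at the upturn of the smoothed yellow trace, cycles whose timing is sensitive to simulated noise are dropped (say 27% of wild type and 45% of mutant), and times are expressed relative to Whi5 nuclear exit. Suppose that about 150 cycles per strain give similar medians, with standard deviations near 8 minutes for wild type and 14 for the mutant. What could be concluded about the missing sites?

Let's ask what differs between these strains besides the timing of the switch. We keep 73% of wild-type cycles but only 55% of mutant cycles, so we can't assume that the filtering cancels. It selects on how firmly a trace defines its upturn, though, and the ambiguous traces are those most likely to give wild timing estimates or reflect sluggish switching. Removing more of them should tend to narrow the mutant distribution. To manufacture the gap, the filter would have to remove mainly central mutant cycles or mainly extreme wild-type ones. Even if every extra mutant cycle lost sat exactly at the mean, the spread would rise by only about 15%, from 8 to a little over 9 minutes. That is far short of 14.

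Next we should ask whether the measurement error is the same in both strains. Residual Cdh1 activity could make the mutant's upturn shallower and harder to place, which would fit its higher rejection rate. Variances add, so we would need an extra error equal to the square root of 196 minus 64, about 11.5 minutes, or nearly four frames. Traces that uncertain are just what the noise test removes, so this is unlikely to explain the gap among those retained. We can confirm that from the simulated timing errors already calculated. Fluorophore maturation and the frame interval, meanwhile, are shared by both strains.

We can therefore conclude that the eight missing sites, collectively, help make Cdh1 inactivation precisely timed relative to Whi5 exit. The remaining three suffice for roughly normal median timing in scorable cycles, but the standard deviation is about 1.75 times as large, and the variance about threefold. We should report the exclusion rates alongside this, since the full defect may be larger, and we cannot yet say whether the number of sites or particular ones matter.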